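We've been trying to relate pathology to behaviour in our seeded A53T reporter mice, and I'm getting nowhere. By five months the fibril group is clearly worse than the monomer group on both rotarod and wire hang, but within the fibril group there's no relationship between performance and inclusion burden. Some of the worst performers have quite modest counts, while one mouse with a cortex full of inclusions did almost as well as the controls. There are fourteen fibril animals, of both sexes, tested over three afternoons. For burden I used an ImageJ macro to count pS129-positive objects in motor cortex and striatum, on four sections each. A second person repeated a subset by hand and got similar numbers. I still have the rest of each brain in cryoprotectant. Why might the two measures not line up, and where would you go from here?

My best bet is that you're counting in the wrong place. Motor deficits in seeded A53T mice often reflect brainstem and spinal cord disease. Stain your remaining tissue for pS129 in the reticular formation, red nucleus and vestibular nuclei, and collect cord next time.

Counts can also fall as inclusion-bearing neurons die, so the worst mice may look mildly affected. Add NeuN, Iba1 and nigral TH counts, using every sixth section, blinded. Neuron loss in poor performers with few inclusions would support this. In A53T synuclein-GFP mice, late cortical inclusions can be mostly in astrocytes, which far outlive affected neurons. Check your line by co-staining for GFAP and splitting burden by cell type.

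Before staining, plot performance against weight, sex and testing day, since heavier mice do worse on both tasks. With fourteen animals, a correlation must reach about 0.53 to be significant, so you could easily miss a real one. Your hand counts suggest the macro is fine.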